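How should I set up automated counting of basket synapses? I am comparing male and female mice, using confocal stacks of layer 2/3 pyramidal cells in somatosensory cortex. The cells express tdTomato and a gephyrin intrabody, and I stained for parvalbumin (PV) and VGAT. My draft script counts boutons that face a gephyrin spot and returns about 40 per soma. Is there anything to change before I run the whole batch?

Yes, take gephyrin out of the acceptance rule. These somata typically have around 100 apposed PV boutons, and about 60% can lack intrabody signal, which would explain your count. Some are bystanders, but about a fifth to a third of genuine somatic inhibitory synapses also lack detectable gephyrin. Your script favours large boutons and could mistake a sex difference in gephyrin for one in synapse number.

Add a GABA-A α1 stain. Have the script detect all PV/VGAT boutons on the somatic surface without reading gephyrin, and sweep the size cutoff. Accept those with α1 between bouton and soma, validating the distance limit with a shifted receptor channel. Afterwards, check each contact through all planes for gephyrin. Export appositions, receptor-confirmed synapses and the gephyrin-positive fraction per cell and mouse. Do not lower thresholds to force matches or apply a constant multiplier.

Not every lab sees the same thing, and the evidence is modest. Verify that neighbouring dendrites show strong gephyrin at that depth, and test some negative contacts by array tomography.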